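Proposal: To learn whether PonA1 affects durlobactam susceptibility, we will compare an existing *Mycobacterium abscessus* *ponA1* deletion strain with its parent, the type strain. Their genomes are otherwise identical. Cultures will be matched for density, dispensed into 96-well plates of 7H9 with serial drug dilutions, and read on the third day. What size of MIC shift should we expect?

Review: A stray second mutation would normally be my concern, but the matching genomes exclude it.

You are, however, judging a gene's importance from a single growth condition. A mutation's effect can be large in one setting and negligible in another, so a null result need not travel beyond the assay that produced it.

In your liquid cultures, expect a twofold shift or none, which is within ordinary assay variation. You would be tempted to conclude, wrongly, that PonA1 is irrelevant.

On agar, expect the same deletion to raise the MIC more than sixteenfold, from about 8 mg/L to above 128. This contrast is an observed fact that still lacks an explanation. Please base the aim on agar dilution, using 7H10 with twofold steps from 1 to at least 128 mg/L and drug-free controls. Spot both strains together, 15 µL at an OD600 of 0.05, incubate for five days at 37 °C, and confirm the ratio in an independent experiment.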